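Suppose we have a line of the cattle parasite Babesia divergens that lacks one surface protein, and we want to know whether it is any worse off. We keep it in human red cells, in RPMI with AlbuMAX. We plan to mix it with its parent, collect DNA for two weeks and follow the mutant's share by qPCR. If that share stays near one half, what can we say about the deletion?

We can say that it costs little in AlbuMAX. A fitness cost belongs to a genotype in a particular environment, and the supplement is part of that environment. In another red-cell parasite, Plasmodium falciparum, a knockout can almost keep pace with its parent in AlbuMAX and yet be rapidly displaced in human serum. That doesn't tell us what Babesia will do, but it gives us good reason to look.

So we run two competitions side by side, one with AlbuMAX and one with serum, using the same base medium and the same red cells. We first let each line settle into each medium separately. Then we mix them equally in duplicate wells, sampling at once and regularly afterward.

Call the mutant fraction p. Plot ln[p/(1−p)] against time, fit a line and reverse the sign of the slope. With time in days, that gives the cost per day.

Now compare the media. If the slopes match closely and their errors are small, carry on in AlbuMAX and state which media you tested. If they separate, report both, and repeat with fresh serum from another lot and an independently made mutant.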